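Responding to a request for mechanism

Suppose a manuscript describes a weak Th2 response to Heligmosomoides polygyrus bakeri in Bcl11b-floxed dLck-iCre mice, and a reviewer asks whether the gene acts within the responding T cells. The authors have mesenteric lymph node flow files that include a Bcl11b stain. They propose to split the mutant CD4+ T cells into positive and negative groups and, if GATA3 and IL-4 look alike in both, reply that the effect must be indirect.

Compare the Bcl11b-positive cells with cells from separate infected controls, and answer the reviewer with a mixed bone marrow chimera. The proposed reply would be wrong in this system. The positive minority, known as escapers, is impaired together with the deleted majority. GATA3 shifts downwards in both, and IL-4 producers become scarcer among their GATA3-high cells. Nevertheless, mutant cells express less GATA3 and IL-4 than control donor cells sharing the same host, which makes their defect intrinsic.

The revision proceeds as follows.

1. Assemble control animals given the same infection and sampled on the same day as the mutants. Mice with the Cre transgene and no floxed allele are the ideal choice.

2. Plot control CD4+ T cells, escapers and deleted cells side by side with common gates. Once escapers fall short of the controls, their likeness to deleted cells cannot rule out an intrinsic requirement.

3. Prepare a 1:1 mixture of CD45.2 mutant marrow and CD45.1/CD45.2 Cre-negative floxed marrow, and transfer it into lethally irradiated CD45.1 hosts.

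4. Leave the animals for no less than eight weeks, then infect them.

5. Collect the mesenteric nodes, distinguish the donors by their CD45 markers, and omit surviving host cells.

6. Within each animal, compare the percentage of each donor's CD4+ T cells that are GATA3+ IL-4+. If the control donor responds and the mutant donor lags, report an intrinsic defect.

The reviewer may go on to ask why cells that still contain Bcl11b respond badly. They probably receive too little IL-4 from the deleted majority, since Th2 cells both secrete this cytokine and use it to differentiate. They might instead have a fault of their own, such as loss of one allele. The reply can offer these as candidate explanations, because neither the design nor the chimera's interpretation requires choosing between them. The authors should ask the editor for enough time to complete reconstitution and infection.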